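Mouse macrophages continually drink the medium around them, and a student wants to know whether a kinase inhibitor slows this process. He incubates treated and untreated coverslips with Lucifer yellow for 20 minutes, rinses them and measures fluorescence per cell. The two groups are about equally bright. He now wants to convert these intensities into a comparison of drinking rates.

Dye enters at rate J and leaves with rate constant k, so dF/dt = J − kF and F = (J/k)(1 − exp(−kt)). Early brightness approximates Jt, but late brightness approaches J/k. Halving both rates therefore leaves the plateau unchanged, and some cells expel fluid within minutes.

He should compare 1-minute pulses, raising the dye concentration if they are dim. Because macrophage timing needs its own check, he should also preload untreated cells, wash, and chase with or without inhibitor. The initial fractional loss per minute estimates k, and the pulse should stay below 0.2/k.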